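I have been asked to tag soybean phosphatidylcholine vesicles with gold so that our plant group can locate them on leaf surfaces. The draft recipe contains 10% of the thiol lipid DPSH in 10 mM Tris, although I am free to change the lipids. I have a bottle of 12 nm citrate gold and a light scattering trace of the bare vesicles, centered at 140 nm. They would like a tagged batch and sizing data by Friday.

My first concern is whether the gold can reach the sulfur. DPSH has an anionic phosphate, citrate gold is also negative, and this dilute buffer screens little of their repulsion. Following the draft would probably leave the tag floating free.

I will measure zeta potential in Tris. If it is negative, I will remake the vesicles with phosphatidylcholine, cationic DOTAP and DPSH at 65:25:10 by mass, and confirm that they are positive. Then 100 µL of extruded vesicles at 3 mg/mL goes into 220 µL of stirring colloid, about 1 mM in gold atoms, for two hours at room temperature.

Against the separate ingredients, I want to see a Z-average gain of roughly 15–45 nm, no extra peaks and polydispersity no higher than about 0.2. Zeta potential should drop, and the plasmon should move about 10 nm redward after I subtract the vesicle spectrum.

These figures belong to DOPC, so I will vary the loading for soybean lipid and stop short of aggregation. I also need a DPSH-free batch, because DOTAP can hold gold unaided.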